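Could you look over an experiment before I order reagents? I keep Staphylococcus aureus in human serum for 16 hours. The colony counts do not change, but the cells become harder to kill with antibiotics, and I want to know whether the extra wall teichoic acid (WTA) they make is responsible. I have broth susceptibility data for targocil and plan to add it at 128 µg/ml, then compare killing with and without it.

Build the experiment around inhibitors of TarO, the first enzyme in WTA synthesis. Targocil blocks export and is potent in broth, yet in non-dividing cells in serum it can leave D-alanylated WTA elevated even at your dose. Unchanged killing would then tell you little.

Use tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml in separate cultures throughout the incubation. You need both because tunicamycin can also inhibit peptidoglycan synthesis. Include exponential broth and serum-only controls, use one serum batch, and confirm by plating that the doses are sublethal.

These doses rest on limited evidence, so verify the block yourself. Extract WTA from equal cell numbers, quantify it on native polyacrylamide gels stained with alcian blue, and assay D-alanine enzymatically in the same extracts. For each readout, calculate (inhibitor − broth)/(serum − broth). If it is not near zero, change the dose or drug.

Only then compare killing, challenging every group in serum to match protein binding. Measure peptidoglycan too before crediting any effect to WTA.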